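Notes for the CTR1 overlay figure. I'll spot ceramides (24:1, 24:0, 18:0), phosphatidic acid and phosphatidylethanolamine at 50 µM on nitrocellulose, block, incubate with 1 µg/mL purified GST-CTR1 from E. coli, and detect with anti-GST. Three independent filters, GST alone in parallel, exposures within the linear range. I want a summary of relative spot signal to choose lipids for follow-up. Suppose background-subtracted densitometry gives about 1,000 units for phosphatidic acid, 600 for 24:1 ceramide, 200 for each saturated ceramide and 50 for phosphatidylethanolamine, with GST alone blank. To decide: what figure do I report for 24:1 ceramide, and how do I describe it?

The lipids are spotted at the same concentration and probed together, and the exposures are linear, so ratios of background-subtracted signal within a filter are meaningful. The blank GST filter indicates that the signal depends on the CTR1 portion of the fusion.

Phosphatidic acid is the strongest spot and the natural reference. Setting it to 100% gives 60% for 24:1 ceramide (600/1,000), 20% for each saturated ceramide and 5% for phosphatidylethanolamine. I'll normalise within each filter, then plot the three values with their mean and standard deviation.

Lipids can differ in how well they stay on nitrocellulose and how they present their headgroups, so these ratios are not ratios of affinity. That would matter if I were quoting binding constants, but I only want to rank spot signals and choose candidates, which is what an overlay is suited to. Phosphatidic acid and 24:1 ceramide go forward, with 24:0 as the comparison of matching chain length.

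I'll report 24:1 ceramide as 60% of the phosphatidic acid signal, and describe it this way: "In lipid overlays, GST-CTR1 gave its strongest ceramide signal with 24:1, about 60% of that with phosphatidic acid and three times that with 24:0 or 18:0 ceramide. GST alone gave no detectable signal."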